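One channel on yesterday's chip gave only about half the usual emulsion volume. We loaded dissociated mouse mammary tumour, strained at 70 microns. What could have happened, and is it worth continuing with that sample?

The likeliest cause is a partial clog. Assuming this is a 10x chip, a 70 micron strainer passes clumps big enough to obstruct it, and DNA from necrotic tumour makes them stickier. I'd continue as far as cDNA QC, since the reaction is already spent and that step costs little.

Any photo or notes from yesterday will help separate the possibilities:

1. A clog usually gives a reduced but evenly milky emulsion, often with extra liquid left in the sample well. Expect fewer cells, though those captured are often usable.

2. A wetting failure gives an uneven or partly clear emulsion. This is more serious because the cells may not have been partitioned properly, so I'd rerun that sample.

3. A bubble, short loading volume or incomplete recovery can also reduce the yield. Suspect this if there was air in the tips or emulsion left behind, and pipette slowly next time, comparing tip levels.

If the emulsion was uniform, amplify the cDNA, adding one cycle if halving the expected recovery puts you in a lower bracket in the protocol. Compare its Bioanalyzer or TapeStation trace with the other channels. A normal profile peaking around 1 to 2 kb with a lower yield justifies making the library.

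Good cDNA doesn't prove good partitioning, so sequence shallowly first, at about 5,000 reads per expected cell. Look for a clear knee in the barcode rank plot and separate epithelial, immune and stromal populations. If those are present, top up according to the actual cell count. If there's no knee or the lineage markers are mixed throughout, drop the sample and repeat from spare frozen cells or another tumour.

For the next run, include DNase I at about 100 µg/mL during dissociation and wash it out well. Remove dead cells if viability is below about 80%, and pass the suspension through a 30 or 40 micron strainer immediately before loading. Send 10x support your lot numbers and any photos too, as they often replace reagents after documented failures.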